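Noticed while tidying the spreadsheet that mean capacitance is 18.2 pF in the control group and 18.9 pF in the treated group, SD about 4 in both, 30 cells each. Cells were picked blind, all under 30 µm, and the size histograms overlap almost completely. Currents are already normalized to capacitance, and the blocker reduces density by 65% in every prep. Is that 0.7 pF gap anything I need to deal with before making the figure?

No, go ahead and make the figure. The gap is about 4%, and the standard error of the difference is about 1 pF, so it is well within ordinary sampling variation. Even with identical raw currents, that extra capacitance would lower density by only about 4%, nowhere near your 65%.

For the figure, I'd do the following:

- Plot current density for individual cells with the prep means overlaid, joining control and treated means from each prep to show the consistency.
- Run the statistics on paired prep means, or use a mixed model that accounts for prep.
- Give the capacitance means and SDs, the numbers of cells and preps, and the blind selection in the legend or methods.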